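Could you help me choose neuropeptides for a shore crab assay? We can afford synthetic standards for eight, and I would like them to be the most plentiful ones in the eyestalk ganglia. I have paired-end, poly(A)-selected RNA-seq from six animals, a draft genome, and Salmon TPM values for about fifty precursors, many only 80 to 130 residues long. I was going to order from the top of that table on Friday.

Before ordering, find out where those reads lie. A short precursor can have a long, deeply covered 3′ untranslated region (UTR) beside a barely covered coding sequence (CDS). Its TPM includes both, so you could buy a standard for a peptide the crab hardly makes.

1. Map the reads with a splice-aware aligner and verify each precursor's CDS boundaries.
2. Divide the aligned bases within each CDS by its length. Count overlapping mates once, share multimapping reads fractionally, and pool indistinguishable paralogues.
3. Divide that depth by the summed depths of all coding genes and multiply by one million. Rank on the mean of your six animals.
4. Plot coverage for the leaders and any gene that moves sharply, checking that reads span the mature peptide. Where UTR reads explain a disagreement with Salmon, follow the CDS ranking.

This correction is reasoned but not benchmarked, and it misses differences in translation, processing and stability. If you can, check the shortlist by mass spectrometry of an eyestalk extract.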